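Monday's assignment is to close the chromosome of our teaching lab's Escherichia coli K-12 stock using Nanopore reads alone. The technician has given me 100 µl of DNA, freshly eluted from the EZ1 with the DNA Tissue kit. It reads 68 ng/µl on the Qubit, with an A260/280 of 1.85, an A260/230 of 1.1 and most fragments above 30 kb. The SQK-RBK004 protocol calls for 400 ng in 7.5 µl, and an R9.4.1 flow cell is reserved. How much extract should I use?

A quick division gives 5.9 µl, which gets the DNA mass right but puts in nearly three times the advisable amount of EZ1 buffer. Above 2 µl, that eluate reportedly inhibits the rapid preparation, with sodium azide a possible explanation. I could hit 400 ng exactly and end up with a worse library.

So I start from the liquid. My allowance is 2 µl for this buffer, whereas DNA in water could occupy all 7.5 µl. The smaller of 2 and 5.9 is 2, so the tube gets 2 µl of extract plus 5.5 µl of nuclease-free water.

That delivers 2 × 68 = 136 ng. It is only a third of the requested amount, but bacterial chromosomes can close from about 125 ng. I will take it straight into barcoding.

The A260/230 tempts me to clean the sample, but EZ1 buffer lowers that reading by itself, and I have no reason to expect routine cleanup to improve the assembly. I would exchange the buffer if the mass were much lower or the full input were essential. In that event, I would add one volume of AMPure beads, mix by flicking, wash, recover the DNA in about 20 µl of water, and redo both the Qubit reading and the calculation.

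For a 4.6 Mb chromosome, my 50× target is 230 Mb. Warning signs would be depth below about 30×, a mean read length under 2 kb or an N50 under roughly 3 kb. I will use Flye first and a second assembler if it leaves a gap. Should reads be scarce, I will investigate carryover before reaching for more extract.

I cannot treat 2 µl as a proven threshold, because there is little evidence behind it. With barcodes to spare, I will include 4 µl, 5.9 µl and bead-cleaned versions to see how our own eluate behaves.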